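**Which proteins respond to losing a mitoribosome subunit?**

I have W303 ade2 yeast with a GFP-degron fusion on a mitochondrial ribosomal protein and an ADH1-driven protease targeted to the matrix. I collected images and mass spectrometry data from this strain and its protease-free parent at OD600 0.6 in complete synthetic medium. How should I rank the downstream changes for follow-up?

**Best answer:** Check the subunit's own abundance before ranking anything. It is probably still there. With mf-Lon in ade2 mitochondria, measurable degradation waits until adenine is limiting and the culture slows, even under ADH1. Your exponential samples may mainly reveal protease side effects.

Regrow the cells in synthetic medium with 2% glucose and 50 mg/L adenine to OD600 1.2–1.5, and keep a baseline aliquot. Wash them, then transfer them at roughly OD600 3 into medium with 1% glucose and 0–2 mg/L adenine. Allow 2–3 hours for loss to appear and collect near hour four. Follow your subunit hourly the first time, because this behaviour is documented mostly with reporters.

Put protease-free and protease-only strains through the identical shift, or you will confuse starvation and protease effects with subunit loss. Once depletion is confirmed, rank changes against the shifted protease-only strain.

For functional work, consider replacing the PIM1 coding sequence with the protease. It is less efficient, but ADH1 expression alters nucleoids and mildly hampers respiratory growth.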